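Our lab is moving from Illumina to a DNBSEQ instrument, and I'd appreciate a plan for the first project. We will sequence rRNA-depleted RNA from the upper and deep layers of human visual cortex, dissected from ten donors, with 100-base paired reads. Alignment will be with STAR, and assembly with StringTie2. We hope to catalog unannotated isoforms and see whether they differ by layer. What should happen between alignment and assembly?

Filter each sample with EASTR at that point. STAR and HISAT2 produce spurious introns linking nearby similar repeats, and on the new instrument you will still be giving short reads to the same aligner. Your libraries are the heavily affected kind: about 7% of spliced alignments in rRNA-depleted cortex fall at suspect junctions, five to eight times the poly(A) figure. Canonical motifs, recurrence among donors and annotation can all accompany a false intron, so they can't do the sorting.

EASTR measures the resemblance between 100-base windows around the two splice sites, counts the genome's copies of the similar sequence, and removes the suspect alignments. Assemble what remains, and apply your normal junction checks. For each layer, state the flagged fraction and recount distinct junctions before comparing.

Store the flagged junctions, since some could be real. If a layer-specific favorite is among them, realign its reads end-to-end, unspliced. Discard it if they closely match a repeat copy. If they align only when spliced, with unique sequence on both sides, keep it as a candidate, check genomic DNA for a deletion, and seek direct RNA support.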